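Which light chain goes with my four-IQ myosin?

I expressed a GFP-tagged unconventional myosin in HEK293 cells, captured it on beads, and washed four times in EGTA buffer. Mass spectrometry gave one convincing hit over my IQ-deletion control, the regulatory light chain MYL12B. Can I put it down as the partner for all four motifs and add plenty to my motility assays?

Not yet. Washing selects the chain that lets go most slowly, so calmodulin could fill most sites on the working motor and still vanish from your beads. Run parallel pulldowns in 1 mM EGTA and 1 mM calcium, keeping your control. Whatever appears, titrate calmodulin (0–10 µM) and MYL12B into EGTA gliding assays, separately and together. Rescue by calmodulin suggests vacant sites. Extra MYL12B may reduce that rescue, probably through competition. If you see this pattern, supply MYL12B only by coexpression and keep saturating calmodulin in the assay buffer.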